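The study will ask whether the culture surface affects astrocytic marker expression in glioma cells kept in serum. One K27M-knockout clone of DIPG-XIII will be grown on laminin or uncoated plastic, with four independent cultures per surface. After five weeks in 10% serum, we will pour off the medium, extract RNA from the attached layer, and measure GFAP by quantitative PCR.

**Sampling and analysis.** Harvesting only attached cells misleads when a culture has regrown floating spheres, as DIPG-XIII with intact K27M and ASCL1 does after several weeks in serum. The stem-like fraction then leaves with the medium. Every culture here lacks K27M, so spheres will not return and there is no such fraction to lose.

We will therefore harvest the attached layer as planned, subtract the mean reference-gene Ct from each GFAP Ct, and compare these values between surfaces, treating each culture as one replicate.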